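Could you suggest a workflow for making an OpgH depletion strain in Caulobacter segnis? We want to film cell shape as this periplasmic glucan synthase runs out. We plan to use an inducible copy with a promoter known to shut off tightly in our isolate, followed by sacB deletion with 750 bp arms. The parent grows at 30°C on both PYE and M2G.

Leaky expression is what people usually fear in a depletion, but your promoter takes care of that.

Think instead about where the cells will be while you engineer them. Tampering with a protective system can leave enough capacity for everyday growth, but too little for transformation and selection in a challenging environment. Glucans protect the envelope when osmolarity is low, as it is in PYE, so defaulting to that medium might give you only wild-type segregants.

In C. crescentus, OpgH depletion strains should be constructed in M2G with inducer. PYE can fail, probably for osmotic reasons, despite supporting normal growth of the finished, induced strain. I can only suspect the same of your species.

Make M2G with inducer your main route, and run PYE alongside as a cheap check. Use M2G for every broth and plate on that route, including recovery and patching, and initially allow three to five days per plating. Genotype about 24 resolved colonies per route. If a route gives no deletants, reconsider its medium and the complementation before picking more.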